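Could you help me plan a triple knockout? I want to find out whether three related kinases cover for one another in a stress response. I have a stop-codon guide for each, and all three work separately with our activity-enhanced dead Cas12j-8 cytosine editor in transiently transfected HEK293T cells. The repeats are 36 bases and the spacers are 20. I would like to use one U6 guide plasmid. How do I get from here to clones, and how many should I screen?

The number of clones depends on how well all three guides work together, so settle the guide plasmid first.

1. Build the simplest version. After U6, put repeat, first spacer, repeat, second spacer, repeat, third spacer and terminator. This comes to 3 × (36 + 20) + 7 = 175 bases plus cloning ends. You might expect to need tRNAs or ribozymes, since dead Cas12j cannot process its array in a tube. In HEK293T cells, though, expect a plain array to edit about as well as single guides, with editing persisting without an HDV ribozyme. Stay with your enhanced protein, because wild-type editors are weak.

2. Check it before sorting, as experience with these arrays is limited. Transfect replicates with the array, each guide alone and a mix of your three existing plasmids. Use equal editor DNA and equal total guide DNA throughout. At each stop-forming base, divide the array's editing by each control's.

3. Proceed if the array and mix agree within replicate scatter. If both fall below the singles, look at guide dose or competition for editor. If the array alone is low, try another spacer order, a closing repeat or a 3′ ribozyme, leaving internal tRNAs until last. None is a guaranteed cure.

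4. Sort single transfected cells and genotype a pilot plate. Estimate p, the fraction of clones with stops in every copy of all three genes. Multiplying bulk editing rates is unreliable, because edits tend to cluster in well-transfected cells and HEK293T often carries extra gene copies.

5. For a 95% chance of at least one complete knockout, screen ln(0.05) / ln(1 − p) clones. You will want several, so allow more. If the pilot yields none, retransfect the most fully edited clones.

6. Confirm loss of all three proteins, then compare the stress response in independent knockout clones and similarly handled control clones.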